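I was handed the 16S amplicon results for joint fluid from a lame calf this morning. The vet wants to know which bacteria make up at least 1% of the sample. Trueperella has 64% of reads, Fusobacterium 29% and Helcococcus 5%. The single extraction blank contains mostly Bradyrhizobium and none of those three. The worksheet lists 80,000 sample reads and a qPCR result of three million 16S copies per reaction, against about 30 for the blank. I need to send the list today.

Is one blank enough here? With scarce template, I would worry about reagent contaminants at around one copy per PCR, which can land in a sample and miss its blank by chance. But this reaction held three million copies. Even Helcococcus represents roughly 150,000 of them, while the entire blank holds a few dozen. Stray reagent molecules cannot account for any of the three, so I have no reason to add replicate PCRs or a special cutoff. The ordinary blank comparison is sufficient, and I will report all three with their read percentages.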